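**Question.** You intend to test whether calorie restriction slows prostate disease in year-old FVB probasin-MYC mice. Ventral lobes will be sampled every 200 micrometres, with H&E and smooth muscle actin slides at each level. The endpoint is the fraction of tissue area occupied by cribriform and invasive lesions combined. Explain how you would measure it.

**Model answer.** These lesions are successive stages, and a change that occurs early can inflate counts of the later one. Here, pre-invasive cribriform glands often lose nearly all their muscle while retaining basal cells. Separating out unequivocal carcinoma would therefore take infiltration and complete absence of keratin 5 or p63.

However, the endpoint adds the two categories together. Mislabelling a cribriform gland as invasive leaves the sum unchanged, so basal stains are unnecessary.

On coded H&E slides, outline by architecture all cribriform glands, their microinvasive buds (which are less atypical than earlier intraepithelial neoplasia) and larger tumours. Divide by total tissue area, and compare diets using one value per mouse.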